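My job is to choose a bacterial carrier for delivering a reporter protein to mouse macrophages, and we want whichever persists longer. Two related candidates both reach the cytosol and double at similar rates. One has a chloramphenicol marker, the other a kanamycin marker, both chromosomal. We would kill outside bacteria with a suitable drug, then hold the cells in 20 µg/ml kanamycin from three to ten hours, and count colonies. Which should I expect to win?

Anyone would ask about plasmid loss first, but the markers are in the chromosome.

What catches my eye is that we rely on a living cell to keep something out for most of a working day. A barrier that is good enough briefly may be poor over hours, probably because the cell takes in droplets of its surroundings. The count then reflects tolerance of whatever came in, as well as ability to live there.

In this plan the incoming substance is kanamycin, and only one candidate is equipped to inactivate it. I therefore expect the kanamycin-marked carrier to look better, even if the two persist equally well. I can't say by how much, and there's no correction factor to apply. We might discard a perfectly good carrier because of its marker.

Calling the dose low doesn't help. At 20 µg/ml, kanamycin can depress intracellular counts of bacteria that it scarcely harms in medium, so the ranking has to be made without it. I'll first test killing in our culture medium, using an aminoglycoside that neither marker protects against, and take the lowest dose that clears both within two hours. After that step come three 1 ml washes, a baseline lysis and antibiotic-free medium. I'll plate supernatants at three, six, eight and ten hours. If outside counts become substantial relative to lysates, I'll replace the medium periodically or finish earlier.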